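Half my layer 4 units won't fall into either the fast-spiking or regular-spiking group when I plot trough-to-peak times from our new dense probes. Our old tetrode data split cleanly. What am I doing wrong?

Probably nothing. Tetrode sorting favors large spikes recorded near the soma, which split neatly. Dense probes also pick up small, distant units and spikes from axons and dendrites, and those blur the gap. Layer 4 adds thalamic axons and small excitatory cells whose spikes can be fairly narrow. Still, half is enough that I would check the measurement too.

Start by plotting width against amplitude, then keep only well-isolated units above roughly 75 to 100 µV. If the two groups reappear, the difference is mostly which units you are sampling. Overlay the leftover waveforms as well. Positive-first or triphasic shapes, especially brief ones, suggest axons and deserve their own category, because trough-to-peak time means little for them. To spot thalamic axons, average thousands of raw spikes across all channels and look for a brief spike followed by a small, widespread second peak lasting over 1 ms. This may not hold in every preparation, so check by silencing the thalamus before relying on that label.

If even the large units don't split, look at processing. Sorter templates are usually filtered and whitened, which changes their shape. Instead, average about 500 raw spikes per unit, aligned to the trough, and measure on the single largest channel. Upsample about tenfold, since at 30 kHz each sample is 33 µs. Match the filtering to your tetrode settings too, because a higher high-pass cutoff narrows broad spikes. Running an old tetrode file through the new pipeline is a quick test: if its split disappears, the pipeline is responsible.

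The remaining suspect is merged or drifting units, whose averages can land in the middle. Look for refractory period violations and amplitude changes over the session, then split them or use a stable stretch.

The boundary often falls near 0.4 ms, but take it from your own distribution. If overlap persists, fit a mixture model using width, repolarization slope and peak-to-trough ratio, and leave uncertain units unclassified. Report how many there are, and check that your conclusions survive moving the cutoff. Where identity really matters, use short-latency inhibition in cross-correlograms or optotagging of PV cells.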